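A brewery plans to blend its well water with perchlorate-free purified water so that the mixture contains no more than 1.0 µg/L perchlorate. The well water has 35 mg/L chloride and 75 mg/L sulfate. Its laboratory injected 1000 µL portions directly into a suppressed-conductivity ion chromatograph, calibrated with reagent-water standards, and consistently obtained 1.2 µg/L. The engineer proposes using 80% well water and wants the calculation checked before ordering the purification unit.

The 1.2 µg/L comes from a very large injection of water containing tens of thousands of times more chloride and sulfate than perchlorate. Their tail distorts the perchlorate peak and reduces its integrated area.

A clean standard gives area A = kC, where k is the calibration slope and C is concentration. Well water gives A = RkC, where R is recovery. The instrument reports M = A/k = RC, so C = M/R. Replication cannot expose R, because every injection shares it.

A blend with well-water fraction f contains fC. Meeting a limit L therefore requires f ≤ LR/M.

The proposal assumes R = 1. At these levels, R can be roughly 0.5–0.7, and it falls as volume rises or perchlorate drops. If it were 0.6, the well would hold 2.0 µg/L, the proposed blend would hold 1.6 µg/L, and f could not exceed 0.5.

Because laboratories report differing losses, measure R yourself. Spike comparable perchlorate-free water at 1–2 µg/L, inject 1000 µL and divide its area by an equal clean standard's. Confirm C by mass spectrometry before sizing the unit.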